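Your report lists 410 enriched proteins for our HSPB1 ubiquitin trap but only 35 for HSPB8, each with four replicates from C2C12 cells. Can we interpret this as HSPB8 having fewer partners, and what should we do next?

No, not from those counts alone. The length of a hit list reflects bait recovery, trapping efficiency and replicate noise as well as biology. HSPB8 could have a narrower set of partners, but I'd first suspect that less conjugated HSPB8 was recovered. HSPB1 also forms large oligomers, which can bring along indirect partners, particularly in native purifications.

I'd work through it in this order:

1. Compare bait intensity and total identifications in the existing runs, using iBAQ or shared tag peptides for the baits. Several-fold less HSPB8 would make sensitivity the leading explanation.
2. Check that both constructs carry K48R ubiquitin. Wild-type ubiquitin can erase one bait's hits while sparing a paralog's, probably because K48-linked chains send the bait and its catch to the proteasome. That's plausible but unproven for HSPB8, which helps route clients for degradation. If either is wild type, rebuild it with K48R and repeat the comparison.
3. Check replicate correlations, missing values and the controls. One poor replicate or a noisy control can remove hundreds of hits. Exclude a run only for a clear technical failure.
4. Plot each protein's enrichment with HSPB1 against its enrichment with HSPB8. If the HSPB1 hits trend upward with HSPB8 but miss the cutoff, you probably have a weaker version of the same profile. Strong hits unique to each bait suggest real preferences.
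5. Look for BAG3, the best-established HSPB8 partner. Its absence would make me doubt the fusion. Check raw intensities too, since it may bind the nonconjugating control equally well under native conditions.
6. Blot input, pellet and eluate for the shared tag, beside each nonconjugating control. Low expression calls for adjusting induction, bait in the pellet calls for denaturing lysis, and plentiful K48R bait without a ladder suggests trying a longer linker.

If both baits are K48R and recovery and conjugation are comparable, test the difference directly with a bait-by-conjugation interaction model in limma or similar. Otherwise, repeat both traps together with matched conjugate levels, because normalization cannot restore undetected proteins. Keep differentiation state identical, since these chaperones change as C2C12 cells form myotubes.

Then validate a handful of differential partners by crosslinked co-IP or proximity labeling. For now, I'd write that "more proteins met the enrichment threshold with HSPB1 than with HSPB8 under these conditions."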